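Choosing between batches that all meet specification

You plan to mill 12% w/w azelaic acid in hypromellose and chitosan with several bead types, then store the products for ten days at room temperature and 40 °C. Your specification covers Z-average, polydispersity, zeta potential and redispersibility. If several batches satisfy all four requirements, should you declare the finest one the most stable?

Z-average comes from light scattered mainly by the prevailing nanoparticles, so micron-sized needles can grow unnoticed. Batches under about 400 nm usually contain them immediately after milling, and warm storage affects coarser batches too.

Before choosing, examine redispersed, undiluted films on sealed slides at 200× and 500×, both fresh and after each storage condition. Use unmilled and day-zero images to recognise leftover crystals. Discard batches showing needles over 2 µm, and remake them with larger polystyrene beads and continuous cooling. Rank only the needle-free batches by size drift and redispersibility.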